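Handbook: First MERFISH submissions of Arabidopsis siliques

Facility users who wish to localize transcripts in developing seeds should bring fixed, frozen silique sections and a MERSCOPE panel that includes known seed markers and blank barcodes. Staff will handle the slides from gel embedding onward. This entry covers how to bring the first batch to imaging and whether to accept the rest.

1. Plan one pilot with spares, because demanding transparency could reject usable slides. Young wheat inflorescence sections perform well while still visible, but siliques need their own check.
2. Try wheat's workable timings: one day of proteinase K at 47 °C, then enzyme-free clearing buffer at 37 °C for one to four days.
3. Examine autofluorescence and DAPI to assess background and staining, then image even visible sections.
4. Compare detections per barcode for genes and blanks, since blanks reveal false detections. When seed markers greatly exceed blanks, accept the remaining samples.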